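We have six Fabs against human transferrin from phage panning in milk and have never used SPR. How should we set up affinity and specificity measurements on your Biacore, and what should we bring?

I'd capture each Fab through anti-CH1 on a CM5 chip, aiming for an Rmax around 50 RU, with a capture-only reference. Run single-cycle kinetics in HBS-P+ at 25 °C and 30 µL/min, using five threefold transferrin concentrations up to 100 nM, 120-second injections, 600-second dissociation and buffer blanks. Regenerate with 10 mM glycine pH 2.1, then adjust the range to suit.

For specificity, inject bovine transferrin and lactoferrin, plus human lactoferrin and BSA (an unrelated control), at 1 µM. Both bovine homologues are in milk, and cross-reactive Fabs can survive even pre-depletion and panning in it. Titrate any homologue that binds and compare its Kd with the target's. Lactoferrin is sticky, so watch the reference. Compare apo and holo human transferrin too, keeping buffers EDTA-free.

Bring about 50 µg of each purified Fab and 200 µg of each test protein, preferably in running buffer, with measured concentrations and SEC traces. Confirm chip and capture reagent availability when booking.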